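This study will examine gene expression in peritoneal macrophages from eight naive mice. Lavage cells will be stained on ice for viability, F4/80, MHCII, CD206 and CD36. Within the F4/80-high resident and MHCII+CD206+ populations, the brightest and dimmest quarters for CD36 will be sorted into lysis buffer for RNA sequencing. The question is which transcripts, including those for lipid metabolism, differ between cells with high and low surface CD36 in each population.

Fractions will be defined by the cold CD36 stain. That stain becomes misleading when it stands in for fatty acid uptake. In naive mouse peritoneum, the MHCII+CD206+ population has less surface CD36 than the residents while accumulating more BODIPY C16 ex vivo. A study of uptake would therefore have to measure it directly in these cells, and would have to test CD36 against an uptake assay before relying on it in another system.

Here, CD36 serves only to sort the cells, and the question concerns surface CD36 itself. Cold staining is the correct measurement, and no uptake assay is required.

We will gate live single cells, identify the two populations, and set the CD36 quartile gates separately for each population in each mouse. Samples will remain cold until sorting is complete. The fractions will be named surface CD36-high and surface CD36-low. Within each population, we will test for differential expression between these fractions, with mouse as the pairing factor, and report the genes that pass a 5% false discovery rate.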